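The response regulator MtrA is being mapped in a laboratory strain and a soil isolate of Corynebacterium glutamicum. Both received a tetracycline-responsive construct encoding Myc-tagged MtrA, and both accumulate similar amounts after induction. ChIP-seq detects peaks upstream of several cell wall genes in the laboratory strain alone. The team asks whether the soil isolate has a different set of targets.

The tag antibody captures MtrA whether or not it is phosphorylated, but DNA binding can depend on that state. Write the phosphorylated pool as P = abundance × phosphorylated fraction. Since fractions can differ about fivefold, equal abundance could leave one strain with P and the other with P/5.

Suppose extra induction quadrupled the protein without changing the fraction. The pools would become 4P and 4P/5. The second strain might now reveal missing sites while the first accumulated background. This arithmetic is only a guide, but it shows why one dose may not suit both.

Accordingly, sequence replicates of each strain at, for example, 50 and 200 ng/ml anhydrotetracycline. Measure abundance by Western blot and the fraction as shifted/total Phos-tag signal, using cold, unboiled samples. With cutoffs fixed, count sites detected in both strains at any dose as shared.

Low phosphorylation can also favor additional sites, leaving the more phosphorylated strain's list incomplete. Therefore, set peak totals aside and interpret each site's enrichment alongside the fractions, grouping promoter and non-promoter positions separately.

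Reports from different laboratories are mixed, so verify MtrA's response with kinase-deficient cells of the more phosphorylated strain.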